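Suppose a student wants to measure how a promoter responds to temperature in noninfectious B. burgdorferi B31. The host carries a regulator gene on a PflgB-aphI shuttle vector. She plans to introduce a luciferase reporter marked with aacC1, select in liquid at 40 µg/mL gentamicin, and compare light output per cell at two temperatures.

**Would a dark culture mean a silent promoter?**

Not necessarily. Such hosts grow at 40 µg/mL without the reporter, tolerating about fourfold more gentamicin than usual, in all likelihood through the kanamycin cassette.

**What should she do first?**

She should titrate gentamicin against her host at the planned selection density, medium and duration.

**Which dose should she choose?**

If 40 stops the host, she keeps it. If not, she tries 80 or more, enough to stop it. Either way, she runs a no-DNA control and measures light only from PCR-confirmed clones.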